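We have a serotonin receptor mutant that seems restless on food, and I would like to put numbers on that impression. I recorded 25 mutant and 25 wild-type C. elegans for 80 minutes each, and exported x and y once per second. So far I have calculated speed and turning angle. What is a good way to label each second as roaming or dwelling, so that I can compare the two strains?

Change the features first. Turning angle mostly records reversals and becomes noise in slow worms, so substitute a flag for v₁·v₂ < 0. Add acceleration, |v₂−v₁|/Δt or |v₂+v₁|/Δt on flagged frames, because its correlation with speed distinguishes dwelling. Track an immobilized worm to measure noise, and apply asinh(value/noise) to speed and acceleration.

The decisive choice is the emission distribution in your hidden Markov model. Outliers survive transformation, and the usual Gaussian lets each one force a switch, so a merely jerky mutant would look restless. Use Student's t with five degrees of freedom, multiplied by each state's probability of the observed flag.

Start from one fitted state split into two speeds. Iterate forward-backward and weighted moment updates with a common covariance and switching held at 1/86,400 per frame. Once it converges, relax both for a single pass.

Evidence for the Gaussian failure is qualitative and from one setup, so inspect your own labels and check that time-shuffled data hardly switch. Compare strains with both common and individual fits, and report results at several switching penalties.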